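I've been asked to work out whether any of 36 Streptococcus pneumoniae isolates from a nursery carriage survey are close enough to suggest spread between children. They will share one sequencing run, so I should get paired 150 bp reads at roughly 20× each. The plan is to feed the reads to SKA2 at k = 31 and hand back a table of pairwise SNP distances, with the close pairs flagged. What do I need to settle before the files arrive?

The main thing is `--min-count`. Its default of 5 is there to remove sequencing errors, but at 20× it removes real split k-mers too. I should expect to lose about two thirds of the true SNPs, which would shorten the distances and could link children whose isolates are actually distinct.

Twenty sounds comfortably above five, but the filter counts k-mers. Their average coverage is at most depth × (L−k+1)/L for read length L. For me that is 20 × 120/150 = 16, and quality filtering takes it lower. A count of 3 brings recall back to around 90%, about what Snippy mapping gives, with few false SNPs. Those sizes rest on simulated reads, so my own counts will fix the value.

My order of work will be as follows.

1. I'll run `ska cov R1.fastq.gz R2.fastq.gz -k 31` on the shallowest isolates. A coverage peak above 5 won't be a reason to keep the default.

2. I'll choose a lower cutoff from that output, expecting about 3. The fitted cutoff is one candidate. The trough between the error and coverage peaks is another, and may be more sensitive.

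3. I'll build a few isolates twice, at 5 and at my candidate, and compare distances, missing sites and the split k-mer totals from `ska nk`.

4. I'll hold those totals against the genome size of about 2.1 Mb. An overshoot sends me looking for errors or contamination. If they stay short, I'll ask for more sequencing or cross-check by mapping.

5. If missing sites fall and totals approach genome size, I'll adopt the lower value and rerun `ska build` on all 36 read sets with that `--min-count`.

The table I hand back, and every flagged pair in it, will come from running `ska distance` on that last build.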